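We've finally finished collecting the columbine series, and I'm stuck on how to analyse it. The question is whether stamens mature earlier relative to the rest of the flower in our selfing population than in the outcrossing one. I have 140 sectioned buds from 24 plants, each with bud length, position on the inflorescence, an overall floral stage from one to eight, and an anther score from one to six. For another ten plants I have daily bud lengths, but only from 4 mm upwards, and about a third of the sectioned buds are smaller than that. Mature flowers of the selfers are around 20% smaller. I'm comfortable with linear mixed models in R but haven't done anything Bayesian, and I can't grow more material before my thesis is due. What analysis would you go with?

I'd use a cumulative link mixed model, comparing anther score between populations at the same floral stage. It respects the ordered scores and needs nothing Bayesian. With the ordinal package in R and anther score as an ordered factor, fit:

clmm(anther ~ population + stage + position + (1 | plant), data = buds)

With outcrossers as the reference, a positive population coefficient means selfers have more advanced anthers. Start with stage as a factor, switching to a spline with two or three degrees of freedom if sparse stages cause trouble. Test population by likelihood ratio, then check whether the gap changes through development with a population by stage interaction. Plot the probability of reaching a meaningful anther score against stage, bootstrapping whole plants for intervals.

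Check first that your floral stages aren't partly defined by stamens. If they are, restage using petals and carpels, scored separately, to avoid circularity. Then tabulate anther score against stage. A slowly changing feature, such as open carpels, may span several anther scores, so sampling older buds within that stage in one population could mimic earlier stamens. Subdivide any such stage by carpel length from your sections, allowing for flower size, and see whether the effect holds.

Use log bud length only as a secondary axis, because smaller selfer flowers could look precocious through size alone. Try both absolute length and proportion of mature size. I wouldn't convert lengths to ages, since a third would be extrapolated. Keep the growth curves as supporting evidence above 4 mm.

If the model won't converge, merge rare adjacent scores, or fall back on lmer. With one population of each type, you can show that they differ, but not that selfing caused it.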